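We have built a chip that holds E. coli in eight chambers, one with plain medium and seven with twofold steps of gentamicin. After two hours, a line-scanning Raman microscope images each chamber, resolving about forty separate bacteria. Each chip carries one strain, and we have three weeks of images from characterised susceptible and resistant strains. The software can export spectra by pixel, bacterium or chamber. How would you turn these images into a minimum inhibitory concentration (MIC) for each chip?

Export by bacterium, because that choice matters most. Gentamicin near the MIC can drive neighbouring susceptible cells in opposite spectral directions while many others remain normal. A chamber spectrum adds these together, so an inhibited population may pass for an unharmed one.

First, baseline-correct and normalise each bacterium's spectrum across 650–1750 cm⁻¹. Subtract the mean of the bacteria in that chip's plain-medium chamber from all of them, including the controls themselves.

Next, build a training set from susceptible strains, marking plain-medium cells as negative and cells at or above the MIC as positive, even if some look normal. Save lower doses and resistant strains for testing. Fit a support vector machine with a radial kernel. It can enclose the unchanged cells and flag departures on either side, which a linear boundary cannot.

Finally, count positive cells in each new chamber. Read the MIC where the majority turns positive, allowing for erratic counts one step lower.

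This has had little validation, so leave out whole days and check whether it matches reference MICs better than chamber spectra do.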